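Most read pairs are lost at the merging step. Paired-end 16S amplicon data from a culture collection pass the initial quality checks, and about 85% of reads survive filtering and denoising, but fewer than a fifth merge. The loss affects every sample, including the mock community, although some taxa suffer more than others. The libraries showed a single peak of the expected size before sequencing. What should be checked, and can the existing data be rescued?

Most likely the reads were truncated too short to overlap, which can be fixed by reprocessing the raw files. Amplicon length varies between taxa, so a marginal overlap removes the longer ones first, including those in the mock.

Add the forward and reverse lengths after trimming and subtract the length of the longest expected amplicon without primers. DADA2 needs 12 overlapping bases by default, and 20 is a safer target. For V3–V4, inserts are about 400 to 430 bases, so the retained lengths should total at least 450. With 2 × 300 reads, removing primers and then truncating at 260 forward and 200 reverse is a reasonable start. If the longer reads fail filtering, relax the reverse expected-error limit from 2 to about 5. Check the raw read length too, since 2 × 150 cannot span V3–V4 and leaves little margin for V4.

The quickest test is to merge the untruncated mock reads with VSEARCH or FLASH. Good merging there points to your pipeline settings. In DADA2, running mergePairs with returnRejects=TRUE then shows whether the failures have too little overlap or too many mismatches. For mismatches, trim poor tails as far as the overlap permits, or allow one mismatch. If the amplicon is shorter than the reads, remove read-through into the opposite primer and adapter with cutadapt.

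Tune the settings on the mock and two or three samples, then apply them to the whole run. Expect roughly 80% or more of denoised pairs to merge, with the missing mock members restored.

If the raw reads cannot overlap, analyse the forward reads alone. This usually gives sound genus-level profiles, and resequencing with longer reads is only worthwhile if you need finer resolution. The existing libraries can be reused for that. Avoid using the current merged table, because its abundances are biased by the uneven losses.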